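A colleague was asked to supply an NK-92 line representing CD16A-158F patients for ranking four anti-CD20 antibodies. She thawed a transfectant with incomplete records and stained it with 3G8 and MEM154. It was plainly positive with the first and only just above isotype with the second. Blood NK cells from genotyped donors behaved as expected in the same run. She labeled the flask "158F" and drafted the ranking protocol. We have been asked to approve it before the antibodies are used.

The usual approach reads 3G8-positive, MEM154-weak cells as F, but on NK-92 transfectants that pattern also fits V. These lines can stain ten to a hundred times less brightly for CD16 than primary NK cells, and scarce receptor is the probable, though unproven, reason MEM154 misses V. Her donors show only that the reagent works where receptor is plentiful. If the line is V, the ranking would describe the wrong patient group.

Approval should wait for the following work.

1. Relabel the flask "CD16A-positive by 3G8; residue 158 undetermined." Keep the staining data, expressed as geometric mean fluorescence divided by that of the matching isotype. Treat 3G8 as an approximate measure of density, since it binds V somewhat better than F.
2. Establish the variant by sequence, which is the deciding step. A verified construct sequence would serve, but with these records it is better to amplify and sequence the line's cDNA, covering residues 48 and 158. Include parental NK-92, which retains endogenous FCGR3A, and a reaction without reverse transcriptase to reveal DNA carryover. If two constructs were introduced, use deep sequencing, because their proportions may be unequal.
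3. If she wants supporting MEM154 data, she should stain sequence-verified V and F transfectants alongside, matched for host, culture conditions and approximate 3G8 signal. Neither MEM154 nor its ratio to 3G8 is interpretable unless those controls separate reproducibly.

She should not substitute overnight IL-2 withdrawal, which can brighten 3G8 without improving MEM154 on a V line. Killing assays cannot decide it either, because the variants can perform alike at saturating antibody, and differences at lower doses depend on the target.

If the sequence shows only F, the ranking can proceed. If it shows V, the faint staining is no contradiction, and she needs another line.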